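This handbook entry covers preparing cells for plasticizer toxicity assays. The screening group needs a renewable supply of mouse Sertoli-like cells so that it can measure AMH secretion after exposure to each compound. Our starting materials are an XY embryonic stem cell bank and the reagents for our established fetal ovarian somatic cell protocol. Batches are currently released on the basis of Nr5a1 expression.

Releasing batches on Nr5a1 alone would send ovarian-type cells into a testicular assay, because the unmodified protocol feminizes even XY cultures.

1. Run the early stages normally, preferably in 10% KnockOut Serum Replacement, to establish gonadal identity.
2. On day 4, add 20 μM IWR1, because inhibiting WNT redirects cells toward Sertoli fate.
3. Keep 20 ng/mL BMP4 and 2 ng/mL FGF9 alongside it, since the switch needs no change to either.
4. Around day 8, confirm higher Amh and lower Foxl2 than in untreated cultures. Validate toxicity responses separately, because that use is unestablished.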